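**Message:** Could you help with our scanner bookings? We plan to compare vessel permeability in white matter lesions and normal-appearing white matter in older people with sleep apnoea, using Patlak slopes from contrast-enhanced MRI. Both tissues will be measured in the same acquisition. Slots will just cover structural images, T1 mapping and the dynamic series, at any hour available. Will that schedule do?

**Reply:** Time of day is what most people would query, but your two tissues are always scanned at the same moment.

What the session lacks is a denominator: it records transfer without measuring the area it crosses. Differences in area then get attributed to the barrier's properties.

For you, sparse lesion vessels would make the slope understate any permeability increase. If they're also wider, they hold more plasma per unit surface, so adjusting for plasma volume (vp) could bury that increase altogether.

Your slots will give you permeability and surface combined. Take vp from the intercept, which costs no scanner time, and check its direction in lesions, since centres get conflicting answers. Report it with the regional contrast, both unadjusted and vp-adjusted, accounting for repeated measures. Don't interpret a contrast that fades as an intact barrier. If permeability itself must be the endpoint, lengthen the bookings to include vessel architecture imaging, and divide each slope by the resulting surface estimate.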